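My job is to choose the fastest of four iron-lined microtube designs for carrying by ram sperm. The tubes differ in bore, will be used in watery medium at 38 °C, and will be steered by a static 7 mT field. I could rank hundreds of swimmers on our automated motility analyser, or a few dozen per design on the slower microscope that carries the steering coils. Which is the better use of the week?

The analyser offers numbers, but it tests each swimmer without a restraint that will always be there in use. That is harmless for a motor with a fixed stroke. A cell's stroke, though, emerges from the interplay of its own forces and whatever holds it. The field will steady the tube, and the bore may determine how much of that steadying reaches the head. I could underestimate all four designs, perhaps unequally, and pick the wrong one.

Bull sperm in magnetic caps gain roughly 60–70% in speed under a static 5–10 mT field, without beating any faster. Reduced head yaw probably changes the wave along the tail. I can only suspect the same of ram sperm in tubes, so I shouldn't just multiply the analyser's figures.

I'll take the coil microscope and record every design at zero and 7 mT, in three-second clips at about 500 frames per second. If the effect carries over, distance per beat should rise and fall as I switch the field around one swimmer, while empty tubes stay put. Either way, I'll rank the designs by progress along the steering direction at 7 mT.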